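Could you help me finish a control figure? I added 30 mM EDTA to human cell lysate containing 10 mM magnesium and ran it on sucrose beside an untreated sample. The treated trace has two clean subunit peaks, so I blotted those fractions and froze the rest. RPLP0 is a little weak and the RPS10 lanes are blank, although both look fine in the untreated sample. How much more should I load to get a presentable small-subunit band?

Thaw the top fractions before you load more. Your RPS10 is probably there, since that much EDTA appears to strip virtually all of it from the small subunit. Partial release would also explain the weak RPLP0.

1. Blot both gradients from end to end, including the loading zones, with input alongside.
2. Run RNA from the same fractions. Label the subunits in your figure by 18S and 28S rRNA, assigning each gradient independently.
3. Confirm that the 80S and polysome peaks collapsed while the rRNA stayed intact. Full-length RPS10 in fractions without 18S then indicates release rather than breakdown.
4. Divide each band's signal by the proportion of the fraction you loaded. The share of the corrected total in light fractions lacking the matching rRNA estimates how much came off.
5. If the figure needs a small-subunit protein, use one only after showing that it follows 18S in your EDTA buffer.

I can't promise a particular substitute, as retention of the others is not established. The RPS10 behavior is itself only narrowly documented, but these steps will test it in your cells. Keep RPS10 for the untreated panel.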